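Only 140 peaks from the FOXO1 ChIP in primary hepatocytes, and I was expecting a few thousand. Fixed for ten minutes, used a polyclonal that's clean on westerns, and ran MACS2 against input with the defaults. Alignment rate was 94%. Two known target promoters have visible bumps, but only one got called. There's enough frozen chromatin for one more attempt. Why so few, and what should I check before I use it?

My best bet is weak enrichment, since even your known targets are only bumps. The 94% alignment rate says nothing about whether the IP worked. I'd check these in order, keeping the chromatin frozen until you have.

1. FOXO1 may have been mostly cytoplasmic. Insulin and serum drive it out of the nucleus, and hepatocyte media often contain both. Check what the cells were in at fixation. If either was present, you probably need new cells, given several hours without them, with nuclear localisation confirmed by staining.
2. The antibody may not work on crosslinked protein, however clean the western. Use a small aliquot to blot input, unbound and IP fractions after reversing the crosslinks. If FOXO1 stays unbound, switch to an antibody with published FOXO1 ChIP-seq data.
3. The data may be too thin. Look for at least 20 million unique, nonduplicate reads in both ChIP and input, since MACS2 scales down to the smaller library. Low depth with little duplication calls for more sequencing, while heavy duplication calls for more material and fewer PCR cycles. Confirm the genome size and paired-end settings too.
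4. The chromatin may be poorly sheared. Decrosslink a little and look for 200 to 500 bp, sonicating further if it's long. Ten minutes of fixation is reasonable, though adding DSG beforehand can help with a fresh preparation.

The quickest way to separate these is to rerun MACS2 at p = 0.001 and look for the forkhead motif. Central motifs in the additional peaks, and overlap with published liver FOXO1 sites, suggest a real but underpowered ChIP. No motif enrichment even in the top 140 points to the antibody or the cells.

Before committing the rest, try a small ChIP-qPCR at your two targets and two negative regions, comparing antibodies if you can. Make a library only if you see roughly fivefold enrichment or better over the negatives. If a proven antibody also fails, prepare fresh chromatin from starved cells.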